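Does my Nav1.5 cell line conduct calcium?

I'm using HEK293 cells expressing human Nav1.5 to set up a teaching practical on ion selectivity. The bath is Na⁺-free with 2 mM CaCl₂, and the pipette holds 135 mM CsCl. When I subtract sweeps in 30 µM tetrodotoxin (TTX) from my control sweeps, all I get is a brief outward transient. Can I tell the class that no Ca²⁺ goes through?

Saying that no Ca²⁺ passes would claim more than your traces show. That transient is probably Cs⁺ leaving through Nav1.5. Its permeability is low, but you have a great deal inside and very little Ca²⁺ outside. TTX shuts off traffic in both directions, so your subtraction tells you only which direction wins.

Take away the outward carrier by using N-methyl-D-glucamine (NMDG⁺), which cannot get through. Your new internal is 150 mM NMDG, 5 mM EGTA and 4 mM Mg-ATP, at pH 7.3 with HCl. Watch for Na⁺, K⁺ or Cs⁺ in stocks and titrants, and keep them out of the bath too. Let the cell dialyse, hold at −100 mV, pulse between −90 and −25 mV, and redo the subtraction. If it still points outward, wait longer and look for drift.

I can't promise an inward current. Unmasking rests on a little work in mouse myocytes and is only plausible for cell lines. If one appears, check that holding at −50 mV removes it and that untransfected cells lack it.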